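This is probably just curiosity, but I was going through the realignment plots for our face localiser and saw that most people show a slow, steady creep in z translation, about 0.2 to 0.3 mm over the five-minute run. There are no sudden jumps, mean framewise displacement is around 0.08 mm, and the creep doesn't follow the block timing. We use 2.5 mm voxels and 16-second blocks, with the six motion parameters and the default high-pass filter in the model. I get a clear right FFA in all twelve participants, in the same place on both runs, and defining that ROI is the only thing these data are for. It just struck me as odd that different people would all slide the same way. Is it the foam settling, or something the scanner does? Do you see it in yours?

It's most likely the scanner, and it's a very common pattern. EPI heats the gradient coils and nearby passive shims, so the resonance frequency drifts slightly. That shifts the image along the phase-encoding axis, and to a lesser extent the slice axis, which realignment reports as translation. Everyone gets the same sequence, so everyone appears to slide the same way.

The axis is the one reason to hedge. With axial slices and anterior-posterior phase encoding, frequency drift shows mainly in y, so if that's your setup and y is flat, foam compressing and neck muscles relaxing become the better explanation. Those are also consistent across people, since everyone lies on the same padding. I have no scans of my own to compare, but a phantom run with the same sequence would settle it: if a firmly supported phantom creeps too, it's the scanner. Your facility's QA data may already show this.

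Either way, nothing needs changing. The creep is about a tenth of a voxel, realignment corrects it, and the high-pass filter and motion regressors absorb slow residual effects, which are well separated from your block frequency. With a clear right FFA replicating across runs in all twelve people, go ahead and define your ROIs.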